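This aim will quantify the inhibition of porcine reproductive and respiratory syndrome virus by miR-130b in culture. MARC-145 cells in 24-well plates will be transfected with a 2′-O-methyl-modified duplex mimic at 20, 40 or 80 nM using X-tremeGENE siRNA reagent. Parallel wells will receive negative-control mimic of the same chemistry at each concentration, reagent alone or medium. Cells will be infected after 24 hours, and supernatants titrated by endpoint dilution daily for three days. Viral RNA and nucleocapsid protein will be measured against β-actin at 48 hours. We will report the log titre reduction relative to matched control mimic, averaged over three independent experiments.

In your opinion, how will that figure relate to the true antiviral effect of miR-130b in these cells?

My first thought is that unhealthy cells make less virus, so transfection toxicity could pass for inhibition. But the comparison is against a duplex of the same chemistry at the same concentration, which carries the same lipid and RNA burden, and the reagent and medium wells will expose any shared damage. Toxicity would have to be specific to the miR-130b sequence. To produce even a one-log drop through cell loss, it would need to remove roughly 90% of productive cells. That seems unlikely at 20 to 80 nM in a robust line like MARC-145, and it would be obvious in the monolayer and raw β-actin signals.

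I also wonder whether the duplex could trigger interferon, to which this virus is sensitive. Short duplexes with 2′-O-methyl modification are generally poor triggers, though, and the matched control absorbs any effect of the chemistry. I see no reason to expect a large contribution.

Then there is timing. A modified mimic should remain active over the four days from transfection to the last sample, particularly as the cells become confluent. Control titres may plateau late while treated wells catch up, but daily titration will show that, and the 48-hour RNA and nucleocapsid measurements provide a cross-check.

I therefore expect the log reduction to be a fair estimate of the antiviral effect of delivered miR-130b against this strain in these cells, within the few tenths of a log typical of endpoint titration. I would proceed as planned and report it for each dose and day.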